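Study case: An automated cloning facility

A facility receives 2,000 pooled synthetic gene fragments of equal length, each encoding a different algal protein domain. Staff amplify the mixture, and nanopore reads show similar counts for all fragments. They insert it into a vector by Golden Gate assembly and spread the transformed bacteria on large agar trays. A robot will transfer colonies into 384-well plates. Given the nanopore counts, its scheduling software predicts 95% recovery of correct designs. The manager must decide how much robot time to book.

Question 1. How should the manager interpret the 95%?

Answer. It is a best case, because the reads precede assembly, transformation and plating, which can strongly distort abundances despite equal fragment lengths. Recovery could be slightly lower or only about half. Evidence on the size of the loss is sparse, and some pools stay even, so this library needs its own measurement.

Question 2. What should determine the booking?

Answer. The frequencies on the trays should. Reserve some trays for the robot, scrape representative others holding far more colonies than it will pick, and sequence the plasmids with minimal amplification. This gives each design's frequency p. Individually sequenced pilot clones give the pure, readable fraction u and the perfect fraction q. Average 1 − (1 − u·p·q)^N across all 2,000 designs, scoring unseen ones as zero, and choose the pick count N from the curve.

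Question 3. Suppose that curve flattens near 60%. Should the robot run three times longer?

Answer. No. It would mostly collect duplicates, since depleted designs are scarcely present. Staff should reclone independently or order the missing fragments as a smaller pool.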